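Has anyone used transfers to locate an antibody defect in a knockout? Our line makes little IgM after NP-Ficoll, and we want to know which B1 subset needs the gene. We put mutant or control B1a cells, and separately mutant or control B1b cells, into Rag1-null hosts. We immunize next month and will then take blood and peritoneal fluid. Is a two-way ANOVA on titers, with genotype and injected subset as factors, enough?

It is enough only if the hosts still contain what you injected. Over several weeks, animals given B1a cells may develop a sizable B1b population, whether by losing CD5 or through expansion of stray cells. If those cells supply the antibody, a defect confined to B1b cells could appear in both arms, and you would wrongly conclude that both subsets need the gene. Expressing titers per recovered B cell leaves that confusion intact.

Measure both subsets in every host. Draw your B1 gate without CD5, separate positive from negative cells using controls, and convert to absolute numbers by multiplying live cell yield by frequency among live cells. Then, for each genotype, make one scatterplot of anti-NP IgM versus B1a number and another versus B1b number, with symbols for the injected subset. Look for Spearman correlations that persist within arms. Also try total B1 number, since the mutant might simply engraft poorly.

This concern has only modest support, and experience differs from lab to lab. Check composition in both genotypes, ideally including unimmunized hosts, because activation itself may reduce CD5.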